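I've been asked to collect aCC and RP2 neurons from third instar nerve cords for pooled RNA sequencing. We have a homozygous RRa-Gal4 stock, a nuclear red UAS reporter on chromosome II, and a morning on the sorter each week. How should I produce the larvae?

Whatever fluoresces will stand for the whole population. If a label skips one subtype, the sample still looks pure, but that subtype's contribution vanishes. Small tracer injections in young mice do this, missing the earliest-born cortical neurons and distorting the apparent birth order.

I could similarly sequence aCC alone and conclude that RP2's genes are silent. At this stage, one copy of the RRa driver-GFP chromosome can reveal just aCC (muscle 1), and two add RP2 (muscles 2, 9 and 10). Reports are mixed, and my reporter may behave differently, but I'll presume that a plain outcross gives only aCC.

I'll build a stock homozygous for reporter and driver, and cross it to the driver stock. Before sorting, I'll check intact cords for two red nuclei per hemisegment, with RP2 posterior to aCC.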